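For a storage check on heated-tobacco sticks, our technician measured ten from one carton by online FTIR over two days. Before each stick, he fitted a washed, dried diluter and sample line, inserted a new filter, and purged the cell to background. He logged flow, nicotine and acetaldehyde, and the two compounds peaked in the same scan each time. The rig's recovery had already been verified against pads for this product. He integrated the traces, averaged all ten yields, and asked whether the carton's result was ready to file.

His average is appropriate. The concern with online heated-tobacco measurements arises when one stick after another passes through the same uncleaned tubing and filter. Residue can then accumulate and retain nicotine, which reaches the analyser increasingly weakened and delayed. In that situation, only the opening sticks should count, up to the point where nicotine starts to trail the volatile gases or its yield falls.

He replaced the diluter, line and filter before every measurement, however. Each of his ten was effectively a first stick, with no earlier deposit to pass through. The matching peak times agree with this. There is no reason to favour the first three over the last three, so the review needs only the routine checks.

1. Confirm that the calibration was current, the puff settings were correct, and sample flow held steady during each measurement.
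2. Convert the nicotine readings to mass concentration, at the temperature and pressure used for the flow figure.
3. Subtract each stick's background and integrate from its first puff to the end of the tail. Peak height should not stand in for the average concentration, as that would inflate the result.
4. Multiply the integral by the total diluted flow. Concentration in milligrams per litre, time in minutes and flow in litres per minute give milligrams per stick. No further dilution factor is needed.
5. Take the mean and standard deviation of all ten yields, treating each as a separate run and looking over the two days for any ordinary calibration shift.

Even an unused filter can remove some droplet-borne nicotine, but the existing pad verification addresses that, and he should cite it. Provided the arithmetic checks out, he can file the ten-stick mean with its spread, the puffing regime and a description of how he prepared the rig.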